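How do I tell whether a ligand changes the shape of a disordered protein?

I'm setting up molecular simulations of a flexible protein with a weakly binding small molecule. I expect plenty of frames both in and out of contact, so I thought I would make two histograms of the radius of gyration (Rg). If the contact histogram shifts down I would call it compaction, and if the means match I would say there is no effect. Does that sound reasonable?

Both readings are unsafe. In replica exchange simulations of a disordered androgen receptor fragment, out-of-contact frames are more expanded than the protein simulated alone, which looks like compaction on binding. Compact helical states can also become more common there while mean Rg holds still. Whether the baselines differ for your protein is an open question, so measure it.

The main addition is a separate apo simulation with your same protocol and a similar length. Define bound as any protein–ligand heavy-atom distance within 6.0 Å, and compare bound, unbound and apo Rg using blocking errors. If the last two disagree beyond error, show both and try more sampling before asserting a size change.

Then give your histograms a second axis, Sα = Σ(1 − x⁸)/(1 − x¹²), summed over six-residue windows, with x the Cα RMSD from an ideal helix over 1.0 Å. Convert them to free energy surfaces. Try Sα > 6.0 and Rg < 1.3 nm as the compact helical region, adapt it to your apo surface, and vary the Sα cutoff. Base your conclusion on how bound differs from apo in both size and that region's population.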